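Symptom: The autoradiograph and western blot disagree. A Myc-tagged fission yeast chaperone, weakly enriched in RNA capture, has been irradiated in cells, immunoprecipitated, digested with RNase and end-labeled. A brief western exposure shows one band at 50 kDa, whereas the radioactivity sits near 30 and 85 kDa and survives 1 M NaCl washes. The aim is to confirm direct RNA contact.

Possible causes: Co-purifying proteins are the customary explanation, but scarce forms of the chaperone can carry most of the label while escaping a brief western exposure.

First action: Probe the radioactive membrane itself for Myc, expose it longer and align the images. Pursue coinciding bands if their label depends on UV and both signals are missing from an untagged strain. Label with no Myc counterpart may come from a partner.

If 30 kDa matches: Suspect cutting after lysis, even if the band also occurs without UV. Accumulation in standing lysate, reduction by protease inhibitors or disappearance when Myc is moved to the other end points to cleavage.

If 85 kDa matches: Its presence without UV argues against an RNA-induced shift, but does not establish that cells contain it. If it needs UV, vary the RNase dose and consider a crosslinked partner.

Reporting: Give background-corrected radioactivity per unsaturated Myc signal for each band individually. Claim a binding subpopulation only with cleavage excluded. Do not declare the 50 kDa form inactive, because bound RNA can escape labeling.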